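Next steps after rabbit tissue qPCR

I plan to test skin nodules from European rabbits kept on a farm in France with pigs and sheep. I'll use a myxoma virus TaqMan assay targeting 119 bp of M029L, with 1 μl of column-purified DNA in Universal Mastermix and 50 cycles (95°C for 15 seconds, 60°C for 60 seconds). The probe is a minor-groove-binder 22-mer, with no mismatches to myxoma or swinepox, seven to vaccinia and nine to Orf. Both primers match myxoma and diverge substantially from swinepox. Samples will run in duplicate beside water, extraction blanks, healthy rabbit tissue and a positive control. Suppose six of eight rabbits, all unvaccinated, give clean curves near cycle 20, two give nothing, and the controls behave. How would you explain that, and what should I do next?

A TaqMan signal needs both primers to bind and amplify the target, and the probe to bind between them and be cleaved. A matching probe produces no curve unless that stretch of DNA is being amplified, so specificity comes from all three oligonucleotides together.

That settles the question raised by the perfect probe match to swinepox on a farm with pigs. Both primers diverge substantially from swinepox, so it would amplify very poorly, if at all. Swinepox is also restricted to pigs and does not cause nodules in rabbits. Trace carry-over with mismatched primers could not give curves near cycle 20, which represents very roughly 100,000 or more copies per reaction. Vaccinia and Orf, with seven and nine mismatches, would not bind this probe. Running 50 cycles is irrelevant to signals this early, and the clean controls argue against laboratory contamination.

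The six positive rabbits therefore have abundant myxoma virus DNA in their lesions. In unvaccinated European rabbits with skin nodules in France, where the virus is endemic, the diagnosis is myxomatosis. The other two have no detectable viral DNA in the material tested, which could reflect a different kind of lesion, poor sampling, or a failed extraction or inhibited reaction.

Report the six as positive and contact the farm's veterinarian now. Isolate affected rabbits, discuss euthanasia for those severely ill, stop rabbit movements, control fleas and mosquitoes, exclude wild rabbits, and disinfect cages and equipment. Healthy rabbits should be vaccinated promptly, although this may not protect any already incubating the infection. The veterinarian can handle any reporting requirements. Keep the two negative animals separate and retest them using fresh lesion tissue or eyelid swabs with an internal amplification control. The pigs, sheep and farm staff are not at risk from myxoma virus.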